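A customary temperature step can alter the delicate part of a preparation and leave the rest looking normal.

Serum for cell culture is routinely heated. Cells grown in it still secrete the signalling protein Wnt3a, but less is bound to its serum carrier, afamin, probably because heat damages the carrier.

Pepsin digests of the milk protein lactoferrin are heated to stop the enzyme. They can lose much of their antibacterial strength, possibly because active fragments unfold or clump. In both cases, a handling effect passes for a property of the sample.

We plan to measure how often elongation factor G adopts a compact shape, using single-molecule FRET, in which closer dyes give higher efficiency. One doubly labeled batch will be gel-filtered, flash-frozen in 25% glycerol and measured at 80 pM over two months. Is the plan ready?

Not yet, because treated material is standing in for untreated, and that can change a mixture's proportions unseen. Freezing corresponds to the heating, and the distribution of shapes to the Wnt forms or active fragments.

The analogy gives no direction of error, but a related factor does. Thawed, dye-labeled EF-Tu can unpredictably acquire a population at efficiency 0.9–1, even in this much glycerol, for unknown reasons. It inflates the apparent compact fraction. For factor G this is only a suspicion, and since the effect is erratic, one comparison can't dismiss it.

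1. Label small batches shortly before use, and keep them dark on ice.
2. Record never-frozen replicates under the condition giving least high FRET.
3. Check every thawed backup against these, and relabel if the fraction above 0.9 rises beyond their scatter.
4. Rely on frozen stock only after repeated matches.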